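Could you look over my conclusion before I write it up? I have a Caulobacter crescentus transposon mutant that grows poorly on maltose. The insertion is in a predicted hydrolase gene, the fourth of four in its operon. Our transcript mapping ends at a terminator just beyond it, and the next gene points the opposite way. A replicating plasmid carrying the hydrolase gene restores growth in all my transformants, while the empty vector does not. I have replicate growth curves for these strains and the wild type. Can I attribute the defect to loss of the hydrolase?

Rescue identifies a gene when that gene's function is the only relevant thing restored. This can fail when an insertion also silences later genes in an operon. The plasmid can then recombine with the chromosome through their shared sequence and switch those genes back on, so downstream expression and locus structure need checking in the rescued clones.

Your gene is the last in its operon, and the mapped transcript ends right after it. There are no later genes to silence or revive. Even if the plasmid integrated or repaired the insertion, it would be restoring the hydrolase. You can read the experiment in the usual way.

1. Estimate each culture's growth rate from the slope of the natural logarithm of blank-corrected optical density against time during exponential growth.
2. Compare the complemented strain with the empty-vector mutant under the same selection, showing the variation among independent cultures.
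3. Plot the wild type alongside them to show how complete the recovery is.

Include the operon map, and report that loss of the hydrolase gene causes the maltose growth defect.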